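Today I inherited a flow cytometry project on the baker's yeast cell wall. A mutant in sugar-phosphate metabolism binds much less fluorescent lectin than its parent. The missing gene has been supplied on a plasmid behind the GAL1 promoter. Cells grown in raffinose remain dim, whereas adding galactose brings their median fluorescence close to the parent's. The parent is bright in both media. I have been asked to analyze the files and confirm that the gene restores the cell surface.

Galactose turns on the plasmid, but it also feeds the sugar metabolism that this mutation disturbs. The cells might have brightened without the gene, and none of these files tests that. An already bright parent cannot show suppression of a defect it lacks.

I will grow the parent, empty-vector mutant and complemented mutant in raffinose with and without galactose, then stain them together and use identical cytometer settings. After subtracting unstained background, I will divide each median by the parent's median in the same medium.

The empty-vector mutant in galactose decides the reading. If it stays dim while the complemented cells brighten, I credit the gene. If it brightens partly, I credit only the extra gain. If they match, I repeat with the native promoter.

I cannot substitute a pathway argument or a bulk wall assay, because an unknown route could alter the exposed surface without measurably changing total polysaccharide. I have no evidence yet that galactose rescues this yeast mutant, so I will report that possibility as untested until the control is run.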